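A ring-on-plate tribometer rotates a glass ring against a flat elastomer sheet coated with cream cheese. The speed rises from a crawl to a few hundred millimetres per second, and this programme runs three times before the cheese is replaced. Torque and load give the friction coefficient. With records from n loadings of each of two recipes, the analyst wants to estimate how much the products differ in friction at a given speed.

Let f(v) be the intact product's friction at speed v. Sliding apparently releases fat that stays on the surfaces, reducing friction by dₖ(v) during sweep k. Loading i therefore gives

μᵢₖ(v) = f(v) − dₖ(v) + eᵢₖ(v),

where e is random error. Averaging over loadings shrinks e but leaves d. Because the film persists, d₁ should be the smallest loss, making the least biased estimate

f(v) ≈ (1/n) Σᵢ μᵢ₁(v).

Thus, average first sweeps from fresh loadings that have had no preliminary sliding.

For recipes A and B, sweep k gives an expected difference of (fA − fB) − (dA,k − dB,k). The losses depend on formulation, so they need not cancel, and pooling sweeps carries them into the comparison. Agreement between sweeps two and three establishes only that d₂ ≈ d₃.

Average those sweeps separately to follow shear stability. At the peak, each loading's (μᵢ₁ − μᵢ₃)/μᵢ₁ estimates the additional fractional loss.

Even d₁ may be appreciable beyond a local dip. The film is also an assumption: similar drift with a stable Newtonian oil on a new sheet would implicate the surfaces.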